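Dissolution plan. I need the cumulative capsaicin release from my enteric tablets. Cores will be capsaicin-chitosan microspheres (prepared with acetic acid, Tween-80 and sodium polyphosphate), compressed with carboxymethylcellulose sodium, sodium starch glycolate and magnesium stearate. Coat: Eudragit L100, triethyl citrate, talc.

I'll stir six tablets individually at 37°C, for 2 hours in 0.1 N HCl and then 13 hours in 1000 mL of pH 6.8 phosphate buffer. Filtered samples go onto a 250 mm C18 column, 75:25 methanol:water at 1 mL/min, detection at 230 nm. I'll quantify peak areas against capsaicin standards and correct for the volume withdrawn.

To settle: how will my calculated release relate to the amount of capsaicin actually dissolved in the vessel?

I picture a capsaicin molecule spending its first two hours behind the Eudragit coat, which stays largely intact in acid. At pH 6.8 the coat dissolves, the core swells and the molecule diffuses out. Its phenol has a pKa near 10, so it stays neutral, and its amide should readily survive 13 hours at 37°C. If it remains inside a microsphere, it is undissolved and is rightly excluded by the filter.

Once dissolved, it could stick to that filter, being fairly hydrophobic. This matters most for small, dilute samples on a binding membrane such as nylon. With a low-binding membrane and the first few millilitres discarded, I expect little loss, which a filtered versus unfiltered standard would confirm.

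On the column, could something travel with it and add absorbance at 230 nm? An interferent would need both appreciable absorbance and matching retention. In 75% methanol, capsaicin should emerge several minutes after the solvent front. Acetate, phosphates and triethyl citrate should run earlier. Chitosan is poorly soluble at pH 6.8 and, like the cellulose and starch derivatives, absorbs weakly, while talc and most magnesium stearate stay on the filter. Dissolved Eudragit and residual Tween absorb somewhat, but are unlikely to give a sizeable peak at capsaicin's position. A coated placebo run would verify that, and I see no reason to expect meaningful inflation.

I therefore expect the calculated release to track the capsaicin actually dissolved, within ordinary analytical error of roughly a few percent. With the withdrawal correction, it represents what is dissolved in the vessel plus what earlier samples removed, so it will properly be slightly above the amount remaining there. If the acid is discarded, I would assay it and add any release to the total. A plateau below 100% would most likely reflect capsaicin that really remains undissolved.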